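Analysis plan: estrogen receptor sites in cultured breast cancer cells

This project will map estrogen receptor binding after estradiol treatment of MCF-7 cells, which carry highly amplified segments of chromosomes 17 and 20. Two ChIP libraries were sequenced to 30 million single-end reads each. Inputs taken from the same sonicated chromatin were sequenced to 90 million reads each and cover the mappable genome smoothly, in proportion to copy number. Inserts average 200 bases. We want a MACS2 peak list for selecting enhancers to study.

Each ChIP will be called with its matched input supplied through `-c`. Amplified DNA yields extra reads whether or not the receptor is bound, and the input measures that excess directly.

A control can inflate a peak list when it is so sparse or patchy that it underestimates the ChIP background, and it then needs testing against a no-control run. These inputs come from the same chromatin, are three times as deep as the ChIPs, and follow copy number smoothly. They provide the correction this genome needs, so the standard analysis applies.

We will run `macs2 callpeak -t chip.bam -c input.bam -g hs --nomodel --extsize 200 -q 0.05` for each replicate, with the fragment length set to the measured insert size. We will remove blacklisted regions and retain sites found in both replicates. Before choosing enhancers, we will confirm enrichment of the estrogen response element and binding near TFF1 and GREB1. The report will give the settings and peak counts for each replicate and will flag candidates that lie within amplified segments.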